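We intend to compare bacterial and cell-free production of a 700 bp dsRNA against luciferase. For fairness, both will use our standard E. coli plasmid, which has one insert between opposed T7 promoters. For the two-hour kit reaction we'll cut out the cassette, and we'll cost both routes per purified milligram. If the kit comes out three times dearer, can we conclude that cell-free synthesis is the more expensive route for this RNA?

**Best answer:** Look at what the shared design asks of each system: simultaneous reading of one segment in both directions. Enzymes on a collision course probably waste part of their effort, and the cost needn't be equal in different surroundings.

Here it isn't. In E. coli, opposed promoters do somewhat better than outward-facing ones at your length, a fact that collisions alone wouldn't predict. In vitro they yield about three- to sevenfold less. Your comparison therefore handicaps the kit by enough to explain the whole price gap, and you might reject the cheaper route.

Keep your plasmid for the bacteria, and give the kit a template with outward-facing promoters, about 225 bp apart, each driving its own target copy. Make the copies direct repeats and follow each with three terminators. Linearize in the backbone, use 250 fmol per 20 µL, and digest with DNase and RNase T1, since terminators plus trimming leave fewer apparent multimers than run-off transcription. Then compare costs per milligram of purified, full-length duplex.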